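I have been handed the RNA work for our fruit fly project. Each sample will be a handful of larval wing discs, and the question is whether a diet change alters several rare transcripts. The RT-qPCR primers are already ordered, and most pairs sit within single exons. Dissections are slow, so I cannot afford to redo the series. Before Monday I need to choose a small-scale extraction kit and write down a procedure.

My primers will copy genomic DNA as readily as cDNA, so DNA removal should drive my choice. My instinct is to buy whichever kit includes DNase, but the RNAqueous Micro digest can be incomplete, with some DNA persisting through a further round. I will begin with RNeasy Plus Micro, because its gDNA Eliminator column needs no enzyme to clear nearly all DNA from small samples.

That expectation comes from sparse zebrafish evidence and is no general rule about columns. I will therefore extract about five spare disc samples with the column and five without, then treat half of each eluate with Heat&Run.

An empty single-gene control would reassure me too easily. I need a multicopy fly repeat beside it, both run on 2 ng of RNA that has not been reverse transcribed, plus template-free wells. For each target, 2^(Cq untreated − Cq treated) approximates the share of DNA left.

I can accept a weak signal confined to the repeat. Amplification of the gene as well means adding the digest and checking again.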